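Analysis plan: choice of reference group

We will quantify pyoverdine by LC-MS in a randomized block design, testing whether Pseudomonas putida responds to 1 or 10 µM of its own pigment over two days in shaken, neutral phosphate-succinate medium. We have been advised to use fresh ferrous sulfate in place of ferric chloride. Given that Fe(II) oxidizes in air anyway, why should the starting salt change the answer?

It changes the control. In this medium, as established in strain GB-1, 2 µM FeCl3 induces synthesis and masks stimulation, while fresh 2 µM FeSO4 keeps synthesis negligible for two days, whatever the detector. The mechanism is unsettled. Cells may use Fe(II) directly while poorly soluble Fe(III) leaves them short of iron, or the salts may supply different amounts of usable ferric iron. The low baseline serves either way. Our primary contrast will be final pyoverdine minus dose, in supplemented versus unsupplemented cultures within each block, all on fresh 2 µM FeSO4.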